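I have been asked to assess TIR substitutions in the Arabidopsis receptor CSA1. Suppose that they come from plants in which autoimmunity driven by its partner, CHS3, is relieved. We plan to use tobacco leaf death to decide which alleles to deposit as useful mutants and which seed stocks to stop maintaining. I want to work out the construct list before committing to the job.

The standard route is to coexpress each whole mutant with its autoactive partner and discard those that still kill, but that treats continued death as proof of a harmless change. RPS4 shows the weakness. Its suppressor-derived A38V and L101F variants kill tobacco with RRS1 when full length, although neither kills as an isolated TIR domain.

I don't have grounds to say that CSA1 behaves the same way. Still, both formats are the sensible opening move, provided its wild-type fragment is active. My first construct will be a GFP-tagged CSA1 TIR region, modeled on RPS4 residues 1–250, infiltrated by itself. If it gives no death, I will stay with the whole receptor.

If it does kill, each allele needs two constructs: the fragment, tested alone, and the full protein, tested with autoactive CHS3. Wild-type counterparts go on every leaf. I will check protein on day two and read death on day three.

For a fragment-only failure with a normal band, the stock description will say that the isolated domain has lost autoactivity. I will maintain those seeds while crosses test whether the allele causes suppression.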